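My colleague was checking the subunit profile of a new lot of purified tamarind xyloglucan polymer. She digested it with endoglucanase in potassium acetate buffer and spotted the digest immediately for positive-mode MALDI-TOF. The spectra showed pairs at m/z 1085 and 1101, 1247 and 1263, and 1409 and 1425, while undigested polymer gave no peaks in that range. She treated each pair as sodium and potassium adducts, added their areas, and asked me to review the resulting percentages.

Her treatment is appropriate. A 16 Da spacing deserves suspicion among free oligosaccharides extracted from tissue, particularly germinating seeds lacking α-xylosidase. Those sugars can be substantially oxidized, and routine MALDI-TOF cannot distinguish an oxidized sodium adduct from an unmodified potassium adduct.

Her oligosaccharides, however, were cut from purified polymer just before measurement. They never spent time as a free pool in living tissue, and the undigested sample shows that they came from the digestion. The buffer also supplies plenty of potassium. The ordinary reading fits, and this lot check does not call for negative-mode LC-MS/MS.

The calculation can go ahead in the usual way.

1. Assign 1085, 1247 and 1409 to the sodium adducts of Hex₄Pent₃, Hex₅Pent₃ and Hex₆Pent₃. Their 162 Da spacing corresponds to successive hexoses, as expected for tamarind subunits carrying zero, one or two galactoses.
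2. Assign 1101, 1263 and 1425 to the corresponding potassium adducts, each 15.974 Da above its sodium partner.
3. Subtract the baseline and integrate all six signals with the same settings, treating the isotope peaks consistently and excluding any spectra that saturate the detector.
4. Add the sodium and potassium areas for each composition. Using sodium alone would discard real signal and make the profile more sensitive to uneven salt distribution across the spot.
5. Divide each sum by the total for all three compositions and multiply by 100. Average the percentages across replicate spots and give their spread.
6. Compare the profile with that of the previous lot, digested and measured under the same conditions.

The report should describe the values as percentages of MALDI signal, since the response of each sugar was not calibrated. It should also list Hex₅Pent₃ as one composition, because mass alone does not separate its positional isomers. With those routine labels, I would approve her table with the pairs summed as they are.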